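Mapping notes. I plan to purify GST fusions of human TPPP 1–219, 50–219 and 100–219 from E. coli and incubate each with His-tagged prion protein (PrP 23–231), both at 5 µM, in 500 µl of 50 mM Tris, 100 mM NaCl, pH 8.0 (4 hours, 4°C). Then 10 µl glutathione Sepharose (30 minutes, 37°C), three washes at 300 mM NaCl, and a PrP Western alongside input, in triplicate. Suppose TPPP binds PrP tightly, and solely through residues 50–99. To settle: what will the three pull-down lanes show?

A GST pull-down assumes soluble partners that reach the beads only through the bait. Recombinant PrP is less obliging than a typical globular protein, because its basic, disordered N-terminus sticks to surfaces and it can aggregate. It might therefore come down with GST or Sepharose in every lane.

To obscure the map, that background would have to approach the specific signal. Each reaction contains 2.5 nmol of PrP, roughly 60 µg, and tight binding at 5 µM should put much of it into complexes. Even partial capture by 10 µl of resin would recover micrograms. Incubation is mostly cold and undenaturing, and three 300 mM salt washes should remove most weak electrostatic adsorption, so comparable background is unlikely. The 100–219 fusion also carries the same tag on the same beads and would reveal such sticking.

The 1–219 and 50–219 lanes should show strong PrP bands at about 23–25 kDa, while the 100–219 lane should be blank or faint. Both longer constructs contain residues 50–99, and the shortest lacks them. With comparable bait recovery, this pattern shows that the segment is required for binding.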